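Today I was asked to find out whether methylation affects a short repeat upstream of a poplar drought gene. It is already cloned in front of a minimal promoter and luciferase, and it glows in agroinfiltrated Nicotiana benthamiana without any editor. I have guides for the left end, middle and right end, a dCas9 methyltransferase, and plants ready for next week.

That glow does not tell me the repeat works unmethylated. The plant might be methylating it and thereby switching it on, in which case my methyltransferase would have little left to do. I need dCas9-TET1 to take methylation away.

I will keep the three guides separate, as an edit may reach only nearby sites. Each guide and a scrambled control will go with active TET1, dead TET1 and unfused dCas9. The methyltransferase and its dead version stay in, since this repeat might remain unmethylated. Promoter-only and methylation-independent reporters will check specificity.

My score within each leaf is targeting/scrambled for active TET1, divided by the same ratio for dead TET1. I will test its log against zero across plants. Negative logs mean methylation helps, and positive logs mean it represses.

The case for host methylation is slender, so I will check both the starting level and the edit by bisulfite sequencing. Should the repeat prove saturated, I will add methylation in budding yeast, which has none, remembering that missing plant regulators could hide a response.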